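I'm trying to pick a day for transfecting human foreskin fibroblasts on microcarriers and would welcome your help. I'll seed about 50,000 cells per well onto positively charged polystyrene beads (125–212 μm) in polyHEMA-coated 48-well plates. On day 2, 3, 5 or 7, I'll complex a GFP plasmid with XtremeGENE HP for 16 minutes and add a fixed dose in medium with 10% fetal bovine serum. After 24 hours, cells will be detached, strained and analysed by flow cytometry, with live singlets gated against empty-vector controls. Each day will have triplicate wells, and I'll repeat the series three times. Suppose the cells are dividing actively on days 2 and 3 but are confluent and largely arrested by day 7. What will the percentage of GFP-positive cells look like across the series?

Let's put the supply of plasmid beside the number of cells. An illustrative 0.25 μg of a 5 kb plasmid is roughly 50 billion copies, or a million per seeded cell. If we get two or three doublings before confluence, the dose per cell falls four- to eightfold. Plenty of copies remain, but very few reach a nucleus, so that dilution can contribute to a decline.

Now we compare timescales. Growing fibroblasts divide roughly every 24 to 36 hours, so many will pass through mitosis during our 24-hour window, some early enough to make detectable GFP. Nuclear envelope breakdown is the main opportunity for plasmid entry. By day 7, few cells get that opportunity, and crowding also reduces access to complexes.

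Could the charged beads capture the dose? They would need to take most of it, especially on the early, sparsely covered days, to reverse our trend. But the DNA is already packaged in cationic complexes, and the beads have spent days acquiring a serum protein coat. Some adsorption is plausible, but overwhelming loss is unlikely. The reagent is also suited to use in serum.

We should therefore expect the highest GFP-positive percentage on days 2 and 3, probably an intermediate value on day 5, and a clearly lower value on day 7. The absolute percentages and the order of days 2 and 3 need the experiment. We would provisionally choose day 2, or day 3 if it performs similarly and we want more cells.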